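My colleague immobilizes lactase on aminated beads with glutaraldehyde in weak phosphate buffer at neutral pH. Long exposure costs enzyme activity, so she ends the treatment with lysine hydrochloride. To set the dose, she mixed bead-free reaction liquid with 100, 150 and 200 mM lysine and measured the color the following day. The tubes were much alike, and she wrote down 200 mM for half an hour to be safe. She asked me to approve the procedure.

I would hold off, because matching overnight colors cannot show which dose works fastest. More lysine hydrochloride also means more salt, which can slow the reaction enough that 200 mM colors more slowly than a tenth of that dose. Her safety margin could lengthen the enzyme's exposure.

She should repeat the test in replicate, adding 20 and 50 mM and keeping the pH steady. Another set should contain 50 mM plus 150 mM NaCl. If that set lags toward the 200 mM curve, salt is contributing.

She needs blank-corrected readings of clear liquid at 437 nm at five-minute intervals for half an hour, then after one and 24 hours. Dividing every reading by the final absorbance shared by the high doses gives apparent conversion. The best dose is the one furthest along within the time the lactase tolerates.

That may be near 50 mM, but the supporting evidence is narrow and color misses some products. She should wash the beads afterward and confirm the choice with a direct aldehyde assay.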